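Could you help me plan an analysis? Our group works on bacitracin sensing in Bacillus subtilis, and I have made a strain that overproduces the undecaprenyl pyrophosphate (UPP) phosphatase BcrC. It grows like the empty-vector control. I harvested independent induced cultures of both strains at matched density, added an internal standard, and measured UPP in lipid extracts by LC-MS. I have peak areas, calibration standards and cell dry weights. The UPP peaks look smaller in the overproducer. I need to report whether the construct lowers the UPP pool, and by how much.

The usual approach is to compare the overproducer with its control and take a smaller signal at face value. Its flaw appears when that signal comes from a cellular reporter and is used to infer what a sensor detects. Excess BcrC can lower such output nonspecifically despite normal growth, so that inference needs a shift in half-maximal dose that control drugs do not show. You measured UPP itself, and your question concerns its amount. The straightforward comparison is therefore right.

1. Confirm the UPP peak against your authentic standard by retention time and fragmentation, and inspect blanks for carryover.

2. Divide each peak area by its internal standard area. Convert that ratio to an amount using the calibration curve, making sure that samples fall within the quantifiable range.

3. Divide each amount by cell dry weight. Average repeat injections so that each independent culture contributes one value.

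4. Take logarithms and compare the strains with Welch's t test. If the cultures were deliberately paired by day, use a paired test.

5. Back-transform the difference and its 95% confidence limits to obtain the ratio of overproducer to control. The percentage decrease is 100 × (1 − ratio).

6. Plot every culture alongside the estimate. If the interval lies below one, report that the construct lowers extractable UPP under these conditions.

You do not need antibiotic titrations or a deletion strain to make that statement. Keep the wording to the total pool, since extraction does not distinguish the two membrane leaflets or tell you what a sensor responds to.

Attempts to manipulate these pools have had mixed outcomes in different labs, so check that your estimate holds on a fresh induction. Spike some extracts from each strain with a known amount of UPP as well, to confirm that it is measured equally well in both.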